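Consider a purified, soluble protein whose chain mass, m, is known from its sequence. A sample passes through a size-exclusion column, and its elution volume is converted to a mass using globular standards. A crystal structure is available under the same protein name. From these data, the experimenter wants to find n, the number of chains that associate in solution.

Pores sort particles by hydrodynamic radius, R. At similar density, R is proportional to fM^(1/3), where M is mass and f describes shape and hydration. Calibration assigns the standards' value, f₀, to everything, so

apparent mass/m ≈ n(f/f₀)³.

A 10% difference in radius therefore becomes roughly 30% in mass. Dilution can also dissociate the complex, and fast exchange merges species into one peak. A hexamer can thus return four, even when four is what the crystal shows.

One reading cannot determine both n and f, so measure M directly, preferably by both native mass spectrometry and mass photometry, and calculate n = M/m for each species. Because association depends on concentration, repeat at several dilutions and waiting times. Shifting proportions indicate equilibrium, and a fixed mixture suggests trapping.

Borrowing n from the crystal also assumes identical chemistry, which one strain-specific cysteine can overturn. Align the sequences, run reducing and non-reducing SDS-PAGE, and, if linked dimers appear, remeasure with and without DTT.

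Report species with concentration, buffer, redox state and variant. Elution alone leaves n provisional.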